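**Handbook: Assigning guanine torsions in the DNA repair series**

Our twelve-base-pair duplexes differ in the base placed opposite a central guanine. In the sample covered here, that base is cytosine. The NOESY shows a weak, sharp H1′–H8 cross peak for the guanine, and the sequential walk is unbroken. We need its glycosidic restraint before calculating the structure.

Most people would assign anti from the weak NOE, and here that is correct.

1. Check the partner. In G–G mismatches, syn–anti swapping can broaden away a strong NOE, but this guanine faces cytosine and its peak is sharp.
2. Compare the intensity with cytosine H5–H6 at a short mixing time, because syn would approach that reference while anti is roughly tenfold weaker.
3. Apply anti and Watson–Crick restraints, since the data support ordinary pairing.
4. Refine without an N1-methylated analogue, because there is no mismatch exchange to trap.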